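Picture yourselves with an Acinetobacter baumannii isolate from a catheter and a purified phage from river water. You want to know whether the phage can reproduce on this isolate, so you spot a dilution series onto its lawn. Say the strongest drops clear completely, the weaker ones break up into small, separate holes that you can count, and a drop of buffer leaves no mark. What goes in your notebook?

Look at those separate holes. Each is a plaque, made as a phage infects a cell and its offspring spread through the neighbours. You would have more work to do if the lawn were untouched, or merely cleared without plaques, since some phages of this species do multiply in broth on strains that look that way. That is when you passage in liquid before saying "resistant". But your purified phage has made plaques on the very isolate you are asking about, which shows reproduction. Write down "host" and move on.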